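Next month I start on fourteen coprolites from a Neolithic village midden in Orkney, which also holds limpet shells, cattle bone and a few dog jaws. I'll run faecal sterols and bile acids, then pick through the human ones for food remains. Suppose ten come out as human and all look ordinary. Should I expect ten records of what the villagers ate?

I may get fewer. At British sites of this age, coprolites with human lipids can be full of dog DNA. Dogs possibly produced them, though dog meat or contamination could explain it too. An ordinary appearance won't settle that, so I'll shotgun sequence all ten interiors alongside adjacent midden sediment and a blank, comparing dog and human reads and checking for ancient damage. Wherever damaged dog reads stand well above the human reads and both controls, I'll report both findings, write "possibly canine" and drop that piece from the villagers' diet.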